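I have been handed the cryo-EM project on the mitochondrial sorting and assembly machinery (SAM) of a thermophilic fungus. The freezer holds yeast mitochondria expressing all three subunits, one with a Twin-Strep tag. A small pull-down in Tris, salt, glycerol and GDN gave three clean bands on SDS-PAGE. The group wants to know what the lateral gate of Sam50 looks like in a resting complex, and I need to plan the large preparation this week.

Three clean bands tell me nothing about copies per particle. In ordinary detergent buffers, SAM can pair upside down through exposed barrel edge strands, with both gates open. I could end up describing a conformation that my purification created. Discarding dimers later would waste material, so my main decision is to include 200 mM arginine from extraction through elution. It probably weakens nonspecific contacts. I cannot count on it separating pairs that already exist.

I will work cold and check the pH after adding it.

1. I will suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Detergent goes in last, either 2% LMNG for 1.5 hours or 2% GDN overnight.
2. I will clarify the extract, bind it to Strep-Tactin and wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
3. I will elute with that buffer plus 2.5 mM desthiobiotin.
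4. I can drop the arginine for size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, then concentrate to about 5–6 mg/mL.

I also need a small arginine-free preparation to run alongside on blue-native PAGE, including both final concentrates. I expect enrichment of single complexes, with some pairs remaining. The best dose is unsettled, so I will keep the lowest that gives mostly singles. SDS-PAGE will show whether all three subunits stayed, and 2D averages will reveal leftover dimers.

If I need another additive, I can heat purified protein with candidates from 20 to 95 °C at 1 °C per minute, following unfolding and aggregation against buffer and water controls. Any hit must still go into a fresh extraction and pass the native gel, because stability does not tell me copy number.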